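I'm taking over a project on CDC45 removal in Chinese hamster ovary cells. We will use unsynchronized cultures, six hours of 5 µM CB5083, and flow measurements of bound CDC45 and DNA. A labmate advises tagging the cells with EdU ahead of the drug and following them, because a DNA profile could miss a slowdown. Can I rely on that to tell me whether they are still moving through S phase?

Yes, I can, because it directly measures the DNA gained by a marked group of cells. In human cultures, it exposes the long S-phase delay that this treatment causes, when synthesis is down but the overall profile still looks normal. The same measurement applies to hamster cells. It won't apportion CDC45 between failed unloading and the stalled forks that probably add to it.

I'll use a 30-minute pulse of 10 µM EdU, rinse it away, and add CB5083 or carrier. My harvests will be at time zero, six hours, and whenever the hamster controls finish S. After excluding divided cells, I'll place the labeled population using (mean DNA − G1 peak)/(G2 peak − G1 peak) and compare the distance covered. Separate flasks will get a closing 20-minute EdU pulse and phospho-histone H3 staining to show synthesis and mitosis.

If all of these and the profile are normal, I'll take surplus G2 CDC45 as support for failed removal. If the labeled cells trail, I'll report the slowdown and won't credit all the retention to an unloading defect.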